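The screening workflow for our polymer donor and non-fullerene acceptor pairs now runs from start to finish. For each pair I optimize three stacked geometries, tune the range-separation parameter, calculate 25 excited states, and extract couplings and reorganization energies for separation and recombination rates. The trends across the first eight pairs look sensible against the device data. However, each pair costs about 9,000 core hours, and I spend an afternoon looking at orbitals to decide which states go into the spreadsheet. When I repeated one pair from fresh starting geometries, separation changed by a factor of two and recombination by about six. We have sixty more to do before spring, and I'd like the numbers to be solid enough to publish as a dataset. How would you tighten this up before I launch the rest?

I'd put the effort into geometry sampling and automatic state assignment, and pay for it with cheaper individual calculations. Factors of two and six are unsurprising given how sensitive couplings are to stacking, but you could spend 540,000 core hours and still be unable to rank most pairs.

1. Diagnose the repeat first. Swap the couplings, driving forces and reorganization energies between the two runs, one at a time. Coupling differences point to packing, while energy differences could also reflect tuning or inconsistent state selection.

2. Stop retuning each complex. Try one range-separation parameter in a screened range-separated hybrid, with a dielectric constant of 3 to 4. Calculate internal reorganization energies once per molecule, and use a common outer contribution.

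3. Sample more widely. Generate 20 to 30 stacks per pair with GFN2-xTB, keeping side chains for packing and trimming them for TDDFT. Short classical MD runs are better if you already have validated force fields.

4. Automate the assignment. TheoDORE gives fragment-based CT character, so you can label states above 0.8 as CT and below 0.2 as local. Then diabatize the ground state and all low-lying local and CT states together with multistate fragment charge difference. Mixing with nearby local excitations can inflate two-state recombination couplings, even for fairly pure CT states. Test whether ten roots cover the accessible states and converge the couplings, and inspect only flagged cases.

5. Calculate rates per geometry, summing over final states and thermally weighting initial ones. Report the mean, median and spread with bootstrap intervals, since a few strongly coupled stacks can dominate.

6. Validate before launching. Check the automatic labels against your eight finished pairs. Compare two-state and multistate recombination couplings there too, since the inflation doesn't occur in every system. Then run three pairs twice from independent starts. I'd aim for agreement within twofold and treat smaller differences between pairs as ties.

If that is still too expensive, use fragment orbital couplings across the ensemble and reserve TDDFT for a few representative stacks.

Then freeze the protocol and archive coordinates, inputs, software versions and every rate ingredient, so others can recalculate the rates. Present them as relative interfacial descriptors, because device performance also depends on morphology.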